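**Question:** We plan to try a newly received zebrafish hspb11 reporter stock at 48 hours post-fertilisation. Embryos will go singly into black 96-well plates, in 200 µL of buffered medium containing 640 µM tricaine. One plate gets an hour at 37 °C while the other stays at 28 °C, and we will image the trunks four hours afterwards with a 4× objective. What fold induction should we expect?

**Best answer:** Both plates contain an imaging aid that affects the tissue you want to read. Anything like that can remove a response while leaving the controls looking fine, since they had no response to lose. In nematodes, certain fluorescent markers nearly erase the premature skin ridges of lin-42 mutants, possibly by soaking up a necessary factor, yet marked normal worms give no hint of trouble.

For you, the aid is tricaine and the reassuring control is the cool plate. Expect a ratio of about one, which might persuade you that the new stock has been silenced.

You couldn't guess this from the gene's name, but mild warming seems to switch on the hspb11 reporter by making muscle overactive. Standard tricaine stops the movement, and its presence for just that hour is enough to eliminate induction.

Add a heated and an unheated group without anaesthetic, using 20–30 embryos in each of the four groups. Check that warming increases twitching in the undrugged fish, and divide each heated mean by the control mean from the same medium. Take your fold induction from the new pair, and keep those embryos free to move until you image them, 4–5 hours after heating.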